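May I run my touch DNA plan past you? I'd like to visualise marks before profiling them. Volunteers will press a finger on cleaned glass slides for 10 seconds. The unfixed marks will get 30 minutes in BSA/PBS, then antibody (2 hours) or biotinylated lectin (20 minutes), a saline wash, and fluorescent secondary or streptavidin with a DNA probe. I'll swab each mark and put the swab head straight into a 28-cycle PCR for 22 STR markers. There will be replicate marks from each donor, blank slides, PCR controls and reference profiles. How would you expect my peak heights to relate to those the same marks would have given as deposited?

Let's start with what we have on the glass. A brief touch might leave roughly tens of picograms to a nanogram of recoverable DNA. Most visible cells are corneocytes without intact nuclei, and much of the amplifiable DNA, often half or more, is extracellular or loosely attached to their surfaces. Beside that we put what 28 cycles needs, which is roughly 100 to 250 pg for a dependable full profile. We have little to spare.

Now we compare times. The dried salts and other soluble residue holding that DNA dissolve in seconds to minutes. Our unfixed mark spends at least 50 minutes in liquid with lectin, or 150 with antibody, before the wash and second stain. Sebum may shelter some material and many corneocytes will stay stuck, but every exchange discards dissolved DNA and loose cells. We could get a good image after losing much of the template.

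Would that loss matter? If we start with an illustrative 300 pg and retain 10 to 40%, we have 30 to 120 pg, or about 5 to 20 cells' worth, before swabbing losses. Peak height roughly follows input here, so we move from a usable profile into imbalance and dropout. Direct PCR avoids extraction losses but can't recover what we poured away. Our blanks, PCR controls and references would all look fine, because none measures the original deposit.

So we should expect substantially lower peaks than the marks would have given as deposited, plausibly several-fold lower, with partial or failed profiles from poor shedders. The antibody route may be worse, but even the lectin route outlasts dissolution. To measure the factor, we should leave some replicate marks unstained, swab them directly, and concentrate and quantify DNA from the spent liquids. If profiling is the priority, we should locate marks with oblique light or a validated no-rinse DNA dye.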